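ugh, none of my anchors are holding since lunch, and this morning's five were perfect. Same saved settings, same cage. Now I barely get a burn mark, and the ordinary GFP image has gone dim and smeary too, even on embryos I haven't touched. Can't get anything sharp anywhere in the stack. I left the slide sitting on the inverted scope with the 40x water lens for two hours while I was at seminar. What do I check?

Your immersion water has most likely evaporated. Two hours is plenty, and losing it would both blur the GFP image and spoil the focus you need to burn. Leave the saved power alone and work through these in order.

1. Save your positions, lower the objective and lift off the slide. Clean any dried residue from the lens and coverslip underside with damp lens tissue, then add a fresh drop of distilled water. Bring the lens up slowly so you don't trap a bubble, and refocus on an untouched embryo. If it looks like this morning's, you've found the problem.

2. If it's still smeary, look for a bubble or for mounting oil that has crept onto the underside of the coverslip. Remove oil with the facility's approved lens cleaner and apply fresh water. Also check that the slide sits flat and that the correction collar, if there is one, hasn't been nudged.

3. If the image sharpens but the embryos look wrinkled or stalled, they have probably dried out too, so mount new ones. I'd do that for the real experiment anyway, as these are two hours older and may be past your anchoring stage.

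4. If a fresh mount also looks bad, image beads or a test slide, then try another objective. A sharp image with the other lens points to the 40x. If both are poor, ask the facility staff to check the light path.

Once the image is crisp, try one anchor on a spare embryo and watch that it holds as the tissue moves. If you turned up the power while troubleshooting, put it back first, because with the focus restored it could blow a hole.

For the rest of the session, check the water every 30 minutes or so. For long movies, use a water dispenser or an immersion fluid matched to water, such as Immersol W, if your facility allows it on that lens.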